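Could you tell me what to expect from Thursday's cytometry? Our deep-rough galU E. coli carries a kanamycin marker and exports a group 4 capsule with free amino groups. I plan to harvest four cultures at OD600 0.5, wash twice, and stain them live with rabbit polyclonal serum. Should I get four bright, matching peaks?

You are leaving the sample unprocessed, presumably to protect the signal. Signals often withstand more than we assume, so that protection may be needless. Fluorescent proteins fused to membrane-spanning proteins, for instance, still outline neurons after ethanol and xylene, while soluble ones vanish, probably by leaking out.

Your epitopes, likewise, probably have less to fear from dilute fixative than from escape. Expect peaks that may be dim and mismatched, understating the capsule.

Fix before any washing or staining. Polyclonal binding survives dilute formalin, which probably secures the loose capsule through its amino groups. Pellet once, gently, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. The first time, run live portions alongside, with polymer-negative cells under both treatments.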